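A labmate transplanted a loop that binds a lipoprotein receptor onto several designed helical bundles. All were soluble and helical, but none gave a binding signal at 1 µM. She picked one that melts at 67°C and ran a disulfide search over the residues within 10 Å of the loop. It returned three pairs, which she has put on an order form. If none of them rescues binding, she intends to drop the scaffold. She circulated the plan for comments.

The most useful change is to remove the 10 Å limit. Her three pairs all test one neighborhood, yet the loop's shape also depends on how its supporting helices lie. Those can be splayed in a soluble, heat-stable protein. Closing their far ends with a disulfide made entirely of scaffold residues can improve affinity by over an order of magnitude and do better than local bonds. How often this happens is unknown, which is a reason to sample several places.

She should rescan all helices for Cβ spacings of about 3.5–4.5 Å with χ3 near ±90°, protecting residues that touch the receptor or shape the loop. The revised order should contain one far-end pair, one junction pair and one pair anchoring the loop to the remaining helix.

A blank at 1 µM does not exclude weaker binding, so the parent belongs in the assay too. Using dimer-free samples, she should survey 5 nM to 50 µM, refine each KD with twofold dilutions and compare off-rates. The natural ligand, mutated at any contacts her graft lacks, will show what affinity she can reasonably expect.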